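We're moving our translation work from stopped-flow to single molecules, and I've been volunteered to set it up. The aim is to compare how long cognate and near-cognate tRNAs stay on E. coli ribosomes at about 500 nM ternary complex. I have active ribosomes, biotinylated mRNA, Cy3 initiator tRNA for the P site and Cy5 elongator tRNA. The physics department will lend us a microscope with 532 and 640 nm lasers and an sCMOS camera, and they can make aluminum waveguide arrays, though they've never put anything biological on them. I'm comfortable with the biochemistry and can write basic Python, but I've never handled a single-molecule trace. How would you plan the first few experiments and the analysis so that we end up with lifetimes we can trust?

I'd establish the assay by ordinary TIRF at 5 to 20 nM ternary complex, then move to waveguides, which you'll need for the background at 500 nM.

Start on PEG/biotin-PEG glass with neutravidin, adding roughly 100 pM initiation complexes until spots are well separated. Use your stopped-flow buffer and temperature, with an oxygen scavenger and 2 mM Trolox. Excite at 532 nm, record both colors through an emission splitter, and inject ternary complex during the movie. Cognate tRNA should give stable high FRET. Omit biotin to test tethering, and use a noncognate codon to measure background events.

Next, request waveguides about 100 to 150 nm across. Passivate the aluminum with poly(vinylphosphonic acid) and the glass floor with biotin-PEG-silane. Sticking is the likeliest obstacle, so first test 500 nM ternary complex without ribosomes under 640 nm light. Then load about a quarter of the holes and keep those with one Cy3 bleaching step.

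Near-cognate rejection may take only tens of milliseconds or less, so start at 10 ms frames, cropping the camera as needed. Accepted tRNAs may instead outlast the dyes, so also record at 100 ms with lower power. Repeat at three powers and extrapolate the disappearance rate to zero power to separate departure from bleaching. If events remain too fast or slow, report limits. GTPase-deficient EF-Tu H84A helps isolate initial selection from proofreading.

For analysis, register the channels with beads, extract traces, and correct background and donor leakage. Inspect a hundred by eye before using a hidden Markov model in tMAVEN or SPARTAN. Require a donor drop for each event, because stuck ternary complex adds red signal even under green excitation, raising apparent FRET and creating or merging events. If red baselines wander, try one threshold per trace on A × (D − D0)², where A and D are acceptor and donor intensities and D0 is that molecule's unbound donor level, excluding donor blinks and bleaching. This can miss low-FRET near-cognate sampling, so check assignments against both channels and a noncognate control at 500 nM.

Fit dwell times by maximum likelihood, allowing for your shortest detectable event and treating donor bleaching or the movie's end as censoring. Aim for several hundred events per condition across three days, and bootstrap by molecule.

Finally, run simulated traces with known lifetimes through the pipeline, and check that your cognate accommodation rate agrees with stopped-flow.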